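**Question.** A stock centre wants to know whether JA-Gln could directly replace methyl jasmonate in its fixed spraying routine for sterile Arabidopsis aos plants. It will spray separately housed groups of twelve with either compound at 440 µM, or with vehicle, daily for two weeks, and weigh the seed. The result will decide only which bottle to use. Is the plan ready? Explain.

**Model answer.** The treatment is external and its target is enclosed, an arrangement in which poor entry can pass for low potency. Even JA-Ile, the active hormone, gives almost no rescue when sprayed, probably because it cannot reach anthers in closed buds. A claim that JA-Gln is biologically inactive would therefore need, at minimum, rescue by identically delivered JA-Ile.

The centre, however, asks only whether this spray produces seed. Exclusion from buds may well occur, but an excluded compound and an inactive one are equally useless in a fixed routine. The plan is ready. Run it unchanged, and keep methyl jasmonate unless JA-Gln yields comparably.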